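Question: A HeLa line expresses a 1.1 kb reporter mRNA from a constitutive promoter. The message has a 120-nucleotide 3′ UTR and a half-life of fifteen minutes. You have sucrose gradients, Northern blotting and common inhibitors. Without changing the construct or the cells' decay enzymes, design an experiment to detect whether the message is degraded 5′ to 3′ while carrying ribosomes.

Model answer: The species sought is a brief stage in a pathway that is fed continuously. At steady state, each stage is populated in proportion to the time molecules spend there, so a quick stage looks rare even if every molecule passes through it. Here the promoter keeps the full-length pool filled while partly digested messages soon vanish. Simply freezing ribosomes could yield one strong band and the mistaken conclusion that decay happens elsewhere.

I would therefore interrupt transcription for about one half-life and then arrest the ribosomes. Existing messages would enter decay with no successors, raising the proportion of fragments at a cost of about half the intact signal. Waiting four half-lives would cost about 94%.

The approach works in Drosophila S2 cells, but its doses and benefit need checking in HeLa. I would start with 5 µg/mL actinomycin D, add 100 µg/mL emetine fifteen minutes later, and harvest after ten more minutes in both drugs. Parallel cultures would receive a shorter shutoff or emetine alone, and their absorbance traces should confirm that polysomes are undisturbed.

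After separation on 15–40% sucrose, I would probe each end of the coding region, seeking shortened polysomal RNAs that bind only the 3′ probe. I would adopt the interval giving the highest ratio of these to intact message while leaving enough signal to read.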